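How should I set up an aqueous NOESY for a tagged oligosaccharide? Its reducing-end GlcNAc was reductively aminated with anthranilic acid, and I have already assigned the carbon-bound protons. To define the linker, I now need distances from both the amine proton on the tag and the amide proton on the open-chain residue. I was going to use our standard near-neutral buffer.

Titrate all the way to about pH 10 first, starting at 6 and taking smaller steps past 8.5. Watch each linker NH at your acquisition temperature, and choose the pH that gives the best signal for the poorer one. Near neutrality the aniline proton may exchange too quickly, whereas the sugar amide can withstand more base than textbook rates predict. The optimum may be around 9.4, though that figure rests on a single compound. Then check your proton and carbon shifts against pH 6. Close agreement supports using the structure across that range.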